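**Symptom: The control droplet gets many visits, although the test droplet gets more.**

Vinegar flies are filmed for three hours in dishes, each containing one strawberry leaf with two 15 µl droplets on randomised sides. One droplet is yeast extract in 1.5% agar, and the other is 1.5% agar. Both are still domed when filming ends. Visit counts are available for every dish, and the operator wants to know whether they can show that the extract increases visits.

**Action:** Analyse the counts as planned. Controls can set the baseline too low when a lasting bait is compared with bare water, because flies investigate even a gel with no food in it. Here both droplets are the same gel, equal in size and present throughout, so that response is already included in the baseline. Visits to the control are expected. Use a paired test with dishes as replicates, and report the test-to-control ratio with its confidence interval. A clear excess supports an effect of adding the extract in these dishes.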